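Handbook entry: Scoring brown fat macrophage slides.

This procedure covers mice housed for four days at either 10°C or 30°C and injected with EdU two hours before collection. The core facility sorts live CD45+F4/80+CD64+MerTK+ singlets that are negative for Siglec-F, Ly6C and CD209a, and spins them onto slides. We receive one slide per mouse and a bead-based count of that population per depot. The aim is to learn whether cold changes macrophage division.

1. Read the sort definition, because it determines whose division you are measuring. When cold brown fat cells are selected on F4/80 alone, monocyte-derived dendritic cells come along, and their cycling can be credited to macrophages. These slides hold cells selected for both CD64 and MerTK, with CD209a+ cells removed. Their identity is settled, so score them as macrophages without further subdivision.

2. Fix and permeabilise the cells, develop the EdU signal, and counterstain the nuclei. Process both temperature groups together so that staining batches cannot imitate an effect of cold.

3. Set the positive threshold using cells from a mouse given no EdU. Macrophages are autofluorescent, so accept only signal that overlies a nucleus and exceeds this background.

4. Code the slides and image fields in a fixed pattern with constant exposure. This prevents the scorer from favouring bright cells or an expected outcome.

5. Divide EdU+ nuclei by all intact nuclei for each mouse. Choose the number of cells to score in advance and make it generous, because a short pulse may label very few.

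6. Compare the fractions between temperatures with the mouse as the unit of replication. Fields from one slide come from the same animal and are not independent.

7. Multiply each fraction by that mouse's macrophage count to obtain labelled macrophages per depot. Report both measures, since a fraction can rise simply because unlabelled cells were lost.

8. Interpret the result directly. Increased labelling supports increased local macrophage proliferation, because two hours gives labelled marrow precursors little time to enter the tissue and mature. If labelling is unchanged, report that no increase was detected on day four. State the harvest day in either case, as the pulse samples only a brief part of the cold response.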